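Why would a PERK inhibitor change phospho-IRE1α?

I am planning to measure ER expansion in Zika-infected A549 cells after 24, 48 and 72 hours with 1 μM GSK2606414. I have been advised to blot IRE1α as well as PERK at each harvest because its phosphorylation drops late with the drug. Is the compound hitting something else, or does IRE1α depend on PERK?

The cause is unsettled. The compound could act off target, or PERK signaling could help maintain IRE1α phosphorylation late in infection. The pattern itself is established in A549 cells infected with PE243 at your dose: PERK is blocked from 24 to 72 hours, while phospho-IRE1α is spared at 24 and partially lowered at 48 and 72.

To investigate the cause, treat infected PERK-null cells. A drug-induced drop there indicates off-target action. Your ER measurements need not wait for that, because blotting both sensors detects the change under either explanation, whereas an early or PERK-only blot misses it.

At each harvest, read the PERK band shift and measure phosphorylated and total IRE1α on low exposures. Normalize their ratio to the time-matched DMSO mock, then compare drug with vehicle over three independent repeats, with viability confirmed.

Attribute altered ER expansion to PERK where it alone is blocked, which should be your 24-hour sample. Describe the later samples, where both signals fall, as showing the effect of a treatment that lowers PERK and IRE1α phosphorylation.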